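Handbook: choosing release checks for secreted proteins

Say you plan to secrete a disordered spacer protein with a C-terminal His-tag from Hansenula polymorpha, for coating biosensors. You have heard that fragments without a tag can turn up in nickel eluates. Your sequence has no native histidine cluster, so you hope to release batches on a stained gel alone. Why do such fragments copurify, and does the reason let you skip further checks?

The cause is unknown. Binding through native histidines and disulfide linkage to tagged pieces are both unproven possibilities, so lacking a cluster earns no exemption. Keep the checks.

1. Record gel position as apparent mass only, because O-mannosylated fragments can run above the intact mass.
2. Blot reduced eluate for tag and target beside a similarly loaded tagged control, because tagless pieces can persist even through guanidine washes.
3. Sequence each major band's N-terminus, because the tag vouches for only one end.
4. Release material as full length once both ends are confirmed.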